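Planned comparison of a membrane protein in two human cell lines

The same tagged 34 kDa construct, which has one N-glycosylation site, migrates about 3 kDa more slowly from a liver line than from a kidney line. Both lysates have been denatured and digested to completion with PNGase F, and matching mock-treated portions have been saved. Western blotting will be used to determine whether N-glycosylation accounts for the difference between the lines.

We will use an ordinary comparison of treated and untreated samples. Extra calibration matters when a band might retain a single GlcNAc, as after Endo H, and must be distinguished from a sugar-free band. That residue can visibly slow a protein of this size. Here both lysates received PNGase F, which releases the glycan whole and makes the same asparagine-to-aspartate change in each. The treatment leaves no stub in either sample, so an Endo H standard is unnecessary.

The two mock samples will run together, followed by the two digests in adjoining lanes. We will balance the signals, verify that each digest has moved relative to its control, and repeat with independent lysates.

If the 3 kDa difference disappears after digestion, we will attribute it to N-glycosylation. If it persists, we will investigate other causes, such as O-glycosylation or proteolysis. A narrowed gap will suggest that N-glycans explain only part of it. We will make no claims about sugar composition from these blots.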